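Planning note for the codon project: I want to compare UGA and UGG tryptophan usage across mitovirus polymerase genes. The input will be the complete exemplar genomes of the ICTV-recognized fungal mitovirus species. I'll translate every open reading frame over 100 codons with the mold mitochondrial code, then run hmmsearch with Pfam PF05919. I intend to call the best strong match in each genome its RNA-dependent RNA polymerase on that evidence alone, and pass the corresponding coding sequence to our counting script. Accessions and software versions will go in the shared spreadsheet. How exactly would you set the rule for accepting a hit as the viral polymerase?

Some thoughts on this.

The main risk in a tryptophan codon comparison is that gene recovery might itself depend on the codon used. Under the standard code, genes rich in UGA would fragment while those using UGG stayed whole. The mold mitochondrial code reads both as tryptophan, so that bias is removed, and the protein search then sees the same residue either way.

Mistaken identity is the next possibility. PF05919 represents the mitovirus polymerase family, and related sequences also occur as integrated remnants in host genomes and in other viral groups. Those would matter in a metagenomic search, but the inputs here are complete exemplars of recognized fungal mitoviruses. These small genomes typically have a single long coding region, which encodes the polymerase. Incidental frames over 100 codons are very unlikely to match the profile strongly, and nested frames sharing a stop represent the same gene.

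Divergence could leave a true polymerase aligned over only part of its length, which argues against a strict coverage requirement. The profile also describes only part of the protein, so the counted sequence should be the full open reading frame.

A suitable rule is to run hmmsearch with the profile's curated gathering threshold, using the cut_ga option, and accept the passing frame with the highest full-sequence bit score in each genome, taking the longest where nested candidates tie. A genome with no passing hit should be recorded as uncalled. For this input, that evidence is sufficient with high confidence, and the coding sequences can go straight to the counting script.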